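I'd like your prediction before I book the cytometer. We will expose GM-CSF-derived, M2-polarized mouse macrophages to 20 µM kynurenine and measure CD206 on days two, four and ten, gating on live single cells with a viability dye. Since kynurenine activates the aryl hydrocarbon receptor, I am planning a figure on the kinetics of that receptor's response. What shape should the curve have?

Dead cells binding antibody would be most people's worry in a long culture, but your viability gate handles that.

Think instead about what happens to a metabolite while you wait. When cells convert it into something active, the time course includes the making of that product, and says little about the receptor for the starting material.

Your macrophages metabolize kynurenine, so expect little change at the early points and a rise by day ten. That lag is known from these cells and could differ in others. Your figure would present it as slow aryl hydrocarbon receptor signaling, when the likely mediator is newly made quinolinate. The best-supported route runs through NMDA receptors, Foxo1 loss and PPARγ, although the receptor evidence is mostly pharmacological.

Add a day-seven reading and a 20 µM quinolinate arm, which should have risen by then. Next, duplicate the vehicle, kynurenine and quinolinate arms with UPF648 to inhibit kynurenine 3-monooxygenase, checking by mass spectrometry that quinolinate production falls. The inhibitor should flatten the kynurenine curve and leave the quinolinate curve standing. Get that comparison before putting a receptor's name on the figure.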